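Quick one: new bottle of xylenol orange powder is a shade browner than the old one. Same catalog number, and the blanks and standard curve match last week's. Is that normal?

Yes, that's normal. Xylenol orange powder varies from orange-red to quite brown between lots, depending on things like moisture, particle size and small amounts of synthesis byproducts. Your blanks and standard curve are the test that matters, since iron contamination would tend to raise the blank and a shortage of usable dye would weaken the response. Both match last week's, so go ahead and use it at your usual concentration.

Write down the lot number and the date you switched, and keep the bottle tightly closed, dry and out of the light. Weigh it with a plastic spatula, because the dye readily picks up traces of metal. If you're partway through a series, your usual standards with each batch of reagent will cover any small difference between the bottles.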